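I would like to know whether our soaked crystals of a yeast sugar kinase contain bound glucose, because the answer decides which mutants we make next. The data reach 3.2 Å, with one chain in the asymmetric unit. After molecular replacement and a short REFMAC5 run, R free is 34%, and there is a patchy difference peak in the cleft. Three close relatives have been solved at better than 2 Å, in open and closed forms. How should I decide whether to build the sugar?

That peak depends on phases from your protein model, so improve the model with the cleft empty before judging it.

Use MAKE HYDROGEN NO throughout. It is tempting to include riding hydrogens as free steric information, but at your resolution REFMAC5 typically returns an R free about half a point higher with them. Nobody has established why, and a duplicate run will show whether your version behaves this way. Retain automatic X-ray weighting, since a cautiously small fixed weight usually does worse.

Give ProSMART the relatives that reach 75% identity and coverage. Refine for 40 cycles with their restraints, setting EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, with jelly-body off. Next, remove those restraints and continue for 20 cycles with jelly-body sigma 0.01. This lets the cleft settle away from the borrowed conformation.

Try both open and closed references, and compare R free and MolProbity percentiles. Build glucose only if convincing density persists across the good runs. Even then, its orientation may remain uncertain.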